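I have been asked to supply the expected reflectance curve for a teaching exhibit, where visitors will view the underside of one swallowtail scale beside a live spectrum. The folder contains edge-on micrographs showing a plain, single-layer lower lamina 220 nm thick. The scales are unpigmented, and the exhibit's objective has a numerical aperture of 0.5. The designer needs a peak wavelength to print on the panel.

Printing the textbook value would probably make my panel too blue. I get 2 × 1.56 × 220/1.5 = 458 nm, or 446 nm through this objective. But real laminae tend to peak 40–80 nm redder, as if 20–25 nm thicker, and correcting for tilt or coating won't close that gap. I'll pencil in 485–525 nm.

That allowance comes from nymphalids, and other labs' findings are mixed. Before printing, I'll pair sections and spectra from swallowtail scales of several thicknesses, fit our own offset, and verify it on spare scales.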